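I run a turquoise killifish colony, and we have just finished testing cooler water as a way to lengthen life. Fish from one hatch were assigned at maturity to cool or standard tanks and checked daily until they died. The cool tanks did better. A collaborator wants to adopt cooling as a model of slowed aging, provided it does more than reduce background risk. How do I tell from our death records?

You will need independent hatches. A Gompertz fit, a·exp(bt), divides the benefit between baseline a and slope b, but these offset each other, and another hatch may divide an identical benefit quite differently. Tight intervals, even from resampling tanks, miss that variation. The evidence is limited and comes from mice, so check it in your fish: repeat the experiment, fit each hatch separately, and compare cooling's effects on b and log(a), dividing each between-hatch difference by √(SE₁² + SE₂²). Until a similar slope reduction recurs, give your collaborator the curves and Cox hazard ratio, and promise only longer survival.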